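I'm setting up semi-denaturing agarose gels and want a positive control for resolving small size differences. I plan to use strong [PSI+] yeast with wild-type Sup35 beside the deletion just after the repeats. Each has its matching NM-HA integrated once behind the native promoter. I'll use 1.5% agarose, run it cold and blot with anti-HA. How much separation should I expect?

Best answer: Your label is made in the cells and becomes part of what you're sizing. Anything that intimate with a living process can alter it, so behaviour known from unlabelled material may not carry over. Neuroscientists see this when a strongly expressed, slow calcium sensor makes the mouse dentate neurons it monitors more excitable, sometimes to the point of seizures.

Your sensor is NM-HA, and with this deletion you should expect little or no separation. The mutant's aggregates are normally slightly larger, but the fragment abolishes that, possibly by improving chaperone recruitment. You could spend weeks troubleshooting a perfectly good gel.

Matching the mutation and keeping to one native-promoter copy won't prevent the masking. Get the two strains without NM-HA, match their protein levels and probe for Sup35 itself, looking for a slightly higher mutant smear. If you want to stay with anti-HA, use matching full-length Sup35 tagged between M and C. Adopt that pair as your control once it gives about the same shift as the untagged pair on one gel.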